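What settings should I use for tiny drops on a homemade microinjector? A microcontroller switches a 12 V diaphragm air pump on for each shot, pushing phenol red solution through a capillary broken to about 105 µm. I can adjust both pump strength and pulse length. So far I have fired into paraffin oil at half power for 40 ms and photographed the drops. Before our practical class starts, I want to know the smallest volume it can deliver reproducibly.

Most people would first turn the pressure down and lengthen the pulse, but expect that to roughly double your minimum. Use maximum pressure and pulses of 10 ms or less.

Liquid stays in the tip until pressure exceeds 2γ/R, where γ is interfacial tension and R is meniscus radius. Your motor has to spin up and pressurize the tubing on every shot. The likely explanation is that full power clears this barrier promptly, while low power fires erratically unless the pulse is long enough to make a large drop.

1. Begin with the bare needle. A steady Poiseuille calculation may suggest that you need a restrictor, but a brief pulse probably never reaches steady gauge pressure.
2. Set full power and 10 ms, and fire several separate drops into oil.
3. Photograph them beside a scale and use V = πd³/6. A diameter of 363 µm means 25 nL.
4. Leave the pressure alone and cut the duration by 1–2 ms at a time, taking replicates. Once you get blanks or a sharp rise in scatter, go back to the shortest stable pulse.
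5. Try longer pulses to locate the upper limit, which may come as early as about 25 ms.
6. Fit V = a + bt against duration t within that window, leaving the intercept free.
7. Verify your chosen setting with new drops. Something near 25 nL with a standard deviation around 15% is a reasonable hope.

Reduce the pressure if the liquid jets, or if you want more linear control over larger doses. Recalibrate whenever the needle, liquid or pressure changes, and expect a higher minimum with viscous solutions.

The evidence behind these rough figures is limited, and the mechanism is inferred, so let your own sweep decide. Repeating it at half power will show how much you have gained.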